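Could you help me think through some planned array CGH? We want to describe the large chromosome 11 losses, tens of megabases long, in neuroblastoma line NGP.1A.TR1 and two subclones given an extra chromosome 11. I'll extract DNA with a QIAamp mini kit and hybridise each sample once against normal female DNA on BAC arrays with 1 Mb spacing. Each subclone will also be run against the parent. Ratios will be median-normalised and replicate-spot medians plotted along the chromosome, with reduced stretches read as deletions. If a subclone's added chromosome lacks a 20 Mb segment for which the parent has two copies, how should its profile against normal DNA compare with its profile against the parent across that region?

Let's draw the copies. The parent has two across our segment. The subclone also has two there, but three on either side, where the added chromosome is intact. Normal female DNA has two throughout, so both references give us the same denominator.

Could handling separate the profiles? The column shears DNA to tens of kilobases but won't selectively remove 20 Mb. Dye bias and incompletely blocked repeats can ripple or compress ratios, but are unlikely to erase a step spanning about 20 BACs. The female reference matters only for the sex chromosomes.

Median normalisation sets the typical genomic ratio to one. One extra chromosome barely moves that median, although the tumour's other imbalances could offset the comparison with normal DNA. That would shift the whole trace while preserving the step.

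So, with a near-diploid parent, we expect the two profiles to match across this region: a ratio of about 1.0 (log2 of 0) within the segment, against flanks of up to 1.5 (log2 of 0.58). We read the deletion as a dip from the gained level back to baseline, rather than below it. The profiles will diverge where the parent has its own losses or gains.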